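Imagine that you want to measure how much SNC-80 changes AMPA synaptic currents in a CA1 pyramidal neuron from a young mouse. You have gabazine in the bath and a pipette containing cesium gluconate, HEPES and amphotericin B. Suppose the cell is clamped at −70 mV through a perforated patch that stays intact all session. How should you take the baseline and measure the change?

Ordinarily, we wait for steady responses and normalize to them, which can mislead in whole-cell work on these neurons. There, a pipette lacking spermine lets currents swell and hides this drug's effect, so we include 100 µM. But our patch is perforated. The cell keeps its own polyamines, and we needn't add any.

Labs differ in the opioid effects they find, so check yours against vehicle. Then proceed as usual: let access stabilize, record a steady baseline, apply SNC-80, and divide the amplitude in drug by the baseline amplitude.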